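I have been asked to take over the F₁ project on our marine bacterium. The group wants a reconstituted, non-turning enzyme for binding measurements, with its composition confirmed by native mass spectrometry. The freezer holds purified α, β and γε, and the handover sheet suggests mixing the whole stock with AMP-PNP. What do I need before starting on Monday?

I shouldn't commit everything to one analogue. Even where hydrolysis is unnecessary, AMP-PNP can yield only α₂β₂γε, apparently because the last αβ pair is fussy about the nucleotide site. Reports conflict, so I'll check our enzyme on a small scale with ADP, ATPγS, AMP-PNP, ATP and no nucleotide.

Keeping each sample's nucleotide and magnesium present during measurement, I'll look for M(γε) + 3[M(α) + M(β)]. Its absence counts only if ATP gives that peak at identical settings. I'll scale up whichever substitute completes the ring, probably ADP or ATPγS.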